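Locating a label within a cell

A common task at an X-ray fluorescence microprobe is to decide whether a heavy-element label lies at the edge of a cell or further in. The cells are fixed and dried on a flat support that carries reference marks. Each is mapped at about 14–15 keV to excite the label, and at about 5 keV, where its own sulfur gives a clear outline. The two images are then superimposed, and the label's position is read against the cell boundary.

Record the high-energy label map first and the 5 keV outline last, because even a fixed, dried cell can shrink during the low-energy scan. In the reverse order, surface label moves inward with the contracting cell and looks internal against the earlier outline. Reference marks correct drift of the support, but cannot undo deformation of the cell.

Radiation dose is a plausible cause, since at equal fluence a thin specimen receives roughly ten times more at 5 keV than at 15 keV. The effect is unquantified and experience varies between laboratories, so test for it by mapping a spare cell twice.

1. Photograph the cells, and use spares for focusing and dwell tests.
2. Complete every label map, saving full spectra. If these show the outline, omit the second scan.
3. Map sulfur with the shortest adequate dwell, then photograph again and compare dimensions.
4. Fit the spectra, register on a reference mark, and compare the sulfur edge with zinc from the first scan.

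If the edges differ by more than about a beam width, reduce the dose or take the boundary from the first scan or original photograph.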